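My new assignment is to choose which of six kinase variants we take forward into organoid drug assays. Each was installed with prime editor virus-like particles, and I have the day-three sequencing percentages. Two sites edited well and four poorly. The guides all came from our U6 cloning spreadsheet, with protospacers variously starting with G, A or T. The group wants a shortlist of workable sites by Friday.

The obvious move is to rank the percentages and drop the bottom four. But if the spreadsheet prepended G to the A and T spacers, I may be ranking guide construction. With the fleeting editor supply from particles, that extra base can cost about three- to fivefold, probably partly through poorer loading. I'll check the plasmids and remake any 21-mers as 20-mers, both native and with G replacing base one. The penalty varies and is thinly documented, so I'll retest old and new at equal, subsaturating doses before rejecting any site.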